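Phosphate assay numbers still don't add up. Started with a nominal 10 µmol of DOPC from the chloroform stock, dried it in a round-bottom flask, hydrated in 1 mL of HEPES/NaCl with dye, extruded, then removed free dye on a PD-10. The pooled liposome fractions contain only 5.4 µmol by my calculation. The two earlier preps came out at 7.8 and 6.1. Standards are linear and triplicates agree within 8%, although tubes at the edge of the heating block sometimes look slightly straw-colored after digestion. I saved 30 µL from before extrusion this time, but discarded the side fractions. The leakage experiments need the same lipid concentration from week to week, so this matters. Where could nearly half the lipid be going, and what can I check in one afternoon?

My best bet is ordinary losses in the extruder and PD-10, with incomplete digestion adding scatter. Extruder dead volume can take 10 to 20% of a 1 mL prep, and narrow pooling can cost as much again. Film left on the flask or an inaccurate stock are the other candidates.

First check that your calculation uses the measured pool volume. Then assay the chloroform stock (dried first), the saved sample (vortexed well) and the pool together in triplicate, diluted into your standard range. The saved sample should be 10 mM.

If the stock is low, correct its concentration and dispense with a glass syringe. If the stock is right but the saved sample is low, hydrate longer with more vortexing. If both are right, the loss is downstream, although you can't separate extruder from column without more samples. Next time, keep a post-extrusion aliquot and every fraction.

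Straw color suggests unfinished digestion, which reads low and which inorganic standards won't reveal. Use the central wells and, if your method uses peroxide, add more to the cooled tubes and reheat until colorless, driving off the excess.

For the leakage experiments, recovery needn't be constant. Assay each final pool and dilute to the same working concentration.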